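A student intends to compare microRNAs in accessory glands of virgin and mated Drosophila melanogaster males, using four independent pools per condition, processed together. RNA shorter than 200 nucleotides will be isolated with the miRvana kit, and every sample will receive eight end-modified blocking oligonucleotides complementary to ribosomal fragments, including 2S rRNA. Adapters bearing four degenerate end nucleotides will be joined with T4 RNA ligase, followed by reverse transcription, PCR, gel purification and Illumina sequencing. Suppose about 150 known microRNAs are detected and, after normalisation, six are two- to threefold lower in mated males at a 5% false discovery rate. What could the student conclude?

The comparison is between the same microRNA in two conditions, which determines which technical biases matter. T4 RNA ligase favours some sequences and structures, so read counts are an imperfect guide to the abundance of one microRNA relative to another. However, the degenerate adapter ends reduce this preference, and what remains applies to a given sequence in both virgin and mated samples, largely cancelling in the fold change.

The blocking oligonucleotides keep abundant ribosomal fragments, especially the 30-nucleotide 2S rRNA, from consuming the reads. A blocker could conceivably suppress a partly complementary microRNA, but every sample receives the same mixture, so this would cost sensitivity without plausibly creating a mating difference.

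Four independent pools per condition provide biological replication, and processing them together limits batch effects. With only six of about 150 microRNAs changing, normalisation has a broad, stable baseline. The 5% false discovery rate accounts for multiple testing, although it does not guarantee each individual result.

The student can conclude that these six microRNAs are two- to threefold less abundant, relative to the gland's other microRNAs, in mated males at the time sampled. They are good candidates for involvement in the gland's response to mating, and whether they fall through transfer in seminal fluid, reduced production or faster turnover is the next question to test.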